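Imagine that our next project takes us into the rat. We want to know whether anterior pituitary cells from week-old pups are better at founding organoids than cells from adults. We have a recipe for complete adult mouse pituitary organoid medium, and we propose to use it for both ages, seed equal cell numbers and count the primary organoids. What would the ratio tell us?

It could reflect the recipe as well as the age. In C57BL/6 mice, that medium costs day-seven cells much of their yield relative to a simpler one, with no detectable cost to adults.

So begin with a pilot. Take at least three independent rat preparations per age and put half of each in complete medium. Give the other half supplemented serum-free base with just 200 ng/ml RSPO1, 50 ng/ml EGF, 10 µM SB202190 and 100 ng/ml cholera toxin. Seed identically, count on one day before passaging, and calculate yield per cell and per SOX2-positive cell seeded.

Is the simpler medium certain to help? No. Its benefit is not established in rats, and your pilot can show whether it helps without telling you why.

Judge changes against the scatter between preparations. If either age loses yield, drop factors singly from complete medium and retest. If nothing clearly moves, report both media without declaring inhibition absent. If either age gains and neither loses, report both and make the simpler medium your main comparison.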